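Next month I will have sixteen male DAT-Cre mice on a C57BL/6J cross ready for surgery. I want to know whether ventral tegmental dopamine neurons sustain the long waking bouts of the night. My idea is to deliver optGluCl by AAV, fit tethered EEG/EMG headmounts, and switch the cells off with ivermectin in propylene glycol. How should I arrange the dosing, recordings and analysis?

A quick comparison of 10 mg/kg with vehicle could tell you that these neurons do nothing for wakefulness, or even that they promote sleep. In mice like yours, that dose increases waking and reduces NREM and REM sleep without any functional GluCl.

At surgery, give half the animals both subunits and half the β virus alone. Use 5 mg/kg i.p., screening it in the β-only half with a 24-hour baseline. Expect no detectable disturbance over 48 hours. Don't drop to 2.5 mg/kg, which produces no detectable sleep change even with both subunits.

Inject both groups at lights-on, with vehicle in the first session and an equal volume of ivermectin in the second. Keep all mice recording for four days per session, because silencing lowers night-time waking on days two to four.

Look at the controls first. Less waking there could explain some or all of your effect, and more could mask some. If they look flat, check that their confidence intervals exclude a change as large as yours. Then subtract their ivermectin-minus-vehicle difference from that of the two-subunit mice and test the group × treatment interaction.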